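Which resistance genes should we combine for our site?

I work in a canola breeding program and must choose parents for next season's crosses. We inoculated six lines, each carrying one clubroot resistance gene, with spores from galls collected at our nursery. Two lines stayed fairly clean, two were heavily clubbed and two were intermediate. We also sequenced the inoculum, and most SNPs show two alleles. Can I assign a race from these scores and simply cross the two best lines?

Separate the population before you choose. Those SNPs indicate a mixture, whose apparent race may match none of its members. A line that looks fairly clean could be susceptible to a minority genotype.

Single-spore isolation is the obvious route, but roughly nine attempts in ten come to nothing. Use the contents of one infected root cell for each isolate. Most such inoculations take, and despite starting from thousands of spores, the isolates are usually nearly pure. Probably one genotype dominates each cell, and seedling infection may narrow things further.

1. Grow the population on susceptible canola at 20°C for about five weeks. Four is too early. Sections should show dense, mature spores without decay. Keep some tissue for parental DNA.
2. Chop fresh galls into protoplast buffer with 1% cellulase and 0.5% pectolyase. Shake gently for 90 minutes in darkness at room temperature.
3. Using an inverted microscope, pick spore-filled cells with crisp outlines. They will keep their original shape. Skip any that leak or show internal boundaries, which indicate several cells.
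4. Move each through clean water drops until you see no stray spores, which could bring in other genotypes.
5. Vortex each gently with small beads in 100 µL of water for about 12 minutes. Put the suspension on three six-day-old susceptible seedlings in one pot, and harvest after five weeks.
6. Screen every isolate with markers that show both alleles in the parent. Confirm by sequencing purified spores of parent and isolates to 40× or more, with identical filters (depth at least 10, minor-allele frequency at least 5%). Divide mixed SNPs by all called SNPs, and re-isolate anything above about 1%.
7. Score several verified isolates per gall on your six lines and a susceptible control. Favor genes that together cover all the races found.

Don't skip step 6, as the method comes from one laboratory using Canadian strains. Rare genotypes can still be missed, so test the progeny at your nursery too.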